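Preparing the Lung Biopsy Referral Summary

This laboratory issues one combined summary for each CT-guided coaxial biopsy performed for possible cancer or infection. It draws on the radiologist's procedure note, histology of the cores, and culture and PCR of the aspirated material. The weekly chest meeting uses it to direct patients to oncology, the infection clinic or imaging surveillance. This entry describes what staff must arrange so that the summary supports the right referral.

1. **Order an aspirate cell block when the biopsy is booked.** Cores that miss tumor can send a cancer patient to surveillance. The block, though less sensitive, catches different cancers and may cut such misses by about half.
2. Ask radiology to fix two or three cores in 10% formalin, then apply a 10 mL syringe to the introducer before removing it. This obtains aspirate without another needle.
3. Separate the agreed microbiology volumes into sterile containers, because fixation prevents growth. Pair culture with PCR when tuberculosis is possible, since each misses cases.
4. **Fix the remaining aspirate in formalin and embed it every time.** Cores that look satisfactory can still be falsely benign.
5. Recommend oncology referral if either specimen is malignant, because a negative sample does not cancel a positive one.
6. Flag suspicious lesions for further investigation despite benign findings or an identified organism. Some cancers escape both specimens, and some coexist with infection.
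7. Audit cancers found only by block as a fraction of all those eventually confirmed. The supporting evidence is limited, particularly for ground-glass lesions.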